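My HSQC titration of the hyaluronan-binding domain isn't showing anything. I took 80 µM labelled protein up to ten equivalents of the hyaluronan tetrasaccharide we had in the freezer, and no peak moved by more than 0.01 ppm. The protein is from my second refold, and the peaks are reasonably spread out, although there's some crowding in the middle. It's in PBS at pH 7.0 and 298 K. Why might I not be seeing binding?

The tetrasaccharide is probably too short. Many hyaluronan-binding domains need six to ten residues for good affinity, so 0.8 mM may occupy very little protein.

- Try an octasaccharide or decasaccharide at matched pH, going straight to five to ten equivalents. Check intensities too, since binding can weaken peaks without moving them.
- The refold may be partly misfolded, although some central crowding is normal. Compare with a published spectrum or your first batch, and run a nonreducing gel. If you see oligomers or multiple bands, repurify or refold with a glutathione redox pair.
- The freezer stock may be degraded or too dilute. A 1D proton spectrum with a concentration standard will tell you.

If the longer sugar also fails, test binding to polymeric hyaluronan on a plate before using more labelled protein.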